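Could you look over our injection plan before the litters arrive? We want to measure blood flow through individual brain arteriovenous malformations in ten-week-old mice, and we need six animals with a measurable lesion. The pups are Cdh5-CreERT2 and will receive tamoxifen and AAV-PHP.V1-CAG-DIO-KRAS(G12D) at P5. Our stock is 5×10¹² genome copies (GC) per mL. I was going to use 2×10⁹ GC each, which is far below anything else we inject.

Give about 3×10⁷ GC per pup, aiming for two lesions per brain. Each malformation needs only a rare initiating event, so your other vectors are a poor yardstick. Even half your proposed dose produces nearly 60 lesions and compromises survival.

Use mean count ≈ dose/(1.6×10⁷ GC) for planning. Support for this relationship is thin and titres vary, so first try 1×10⁷, 3×10⁷ and 1×10⁸ GC, checking lesion number, separation and survival at ten weeks.

For the middle dose, dilute your stock 1:100 and then 1:10 in PBS with 0.001% Pluronic F-68, and combine three parts with two parts diluent. Deliver 10 µL retro-orbitally to anaesthetised P5 pups, along with 100 µg subcutaneous tamoxifen in corn oil. Give Cre-positive controls empty vector and tamoxifen.

If 85% develop a lesion and 80% survive, six usable animals require nine Cre-positive pups. Add spares, especially if some locations are inaccessible to your flow measurement. Map whole brains, and verify arterial supply and venous drainage in a few by latex infusion and clearing.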